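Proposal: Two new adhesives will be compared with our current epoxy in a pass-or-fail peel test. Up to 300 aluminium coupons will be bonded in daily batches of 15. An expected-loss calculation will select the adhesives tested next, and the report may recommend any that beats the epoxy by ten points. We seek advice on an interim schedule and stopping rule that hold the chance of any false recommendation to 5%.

Review: The scheme lets testing of a material cease while its score remains in contention. Clinical designs with this property produce extra false positives, probably because a score that is extreme by luck seems to need no more testing and so stays extreme. I suspect the same for coupons. Five straight passes for an ordinary adhesive, or a poor first day for the epoxy, could prompt a pointless change of supplier.

The authors should not assume that using all 300 coupons and one final rule protects the 5%. They should first verify by simulation that equal allocation gives adequate power and leaves some error allowance unused. They should then simulate dropping with three identical adhesives and the total fixed, which will show whether the problem arises here. If it does, the opening stage should grow by 15 coupons at a time until the target is met. Power should be rechecked, and only afterwards should the stopping threshold be raised as far as both targets permit. Please validate the resulting design on independent simulations.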